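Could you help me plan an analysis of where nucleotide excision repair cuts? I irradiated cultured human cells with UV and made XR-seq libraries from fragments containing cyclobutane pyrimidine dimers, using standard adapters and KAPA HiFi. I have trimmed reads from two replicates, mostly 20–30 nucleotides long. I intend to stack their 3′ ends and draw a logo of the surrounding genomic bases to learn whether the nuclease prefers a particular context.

These reads arise when excised fragments are ligated to adapters, amplified and trimmed, but some fragments never receive a 3′ adapter. KAPA HiFi can still amplify them if the primer anneals to insert bases resembling the adapter's start. The trimmer removes those bases, leaving a well-aligned read that ends three or more nucleotides too early. Your logo would show the lost bases as a downstream nuclease preference, so check the flanks first.

1. Align with mismatches allowed. Score each length as read count times peak positional dipyrimidine frequency, and place boundaries where the score falls steeply, probably near 22 and 30. This alone will not remove truncated reads, whose lengths overlap genuine ones.
2. Fetch the three reference bases beyond every 3′ end, respecting strand.
3. For each length, divide the fraction matching your adapter's first three bases by the product of those bases' background frequencies. This is the deciding test. Enrichment right after the end, strongest around 20–24 nucleotides, suggests mispriming. Without enrichment, skip filtering.
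4. If there is enrichment, discard matching reads at every length. Do not extend them, since their real ends are unknown.
5. Examine two-base matches, but keep them, because removal costs many good reads for little benefit. Distrust any leftover adapter-like motif.
6. Exclude the same three-base matches from background sites. The filter takes about 1–2% of real cuts, which would otherwise look like biological avoidance.
7. Locate lesions using reads whose sole mismatch is cytosine to thymine, and plot its position by length. Most should lie 4–10 nucleotides from the 3′ end. An excess at 1–3 in short reads should shrink after filtering.

Then draw your logo, and scrutinize any strong motif that survives. These checks support mispriming in a library, but cannot prove it for a single read.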